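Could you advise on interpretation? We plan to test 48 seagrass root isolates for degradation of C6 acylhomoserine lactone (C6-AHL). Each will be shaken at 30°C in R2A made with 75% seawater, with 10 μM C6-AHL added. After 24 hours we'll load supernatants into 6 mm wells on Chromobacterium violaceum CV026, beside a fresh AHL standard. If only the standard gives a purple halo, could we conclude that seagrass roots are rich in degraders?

Your evidence would be a disappearance, and your standard differs from your samples in two ways: it has met no bacteria, and it hasn't spent a day in the medium. Whenever a reference skips part of the treatment, any loss from that part gets credited to the thing being tested. Since all the samples share the treatment, they all look active.

Here the shared treatment matters. Seawater-based R2A can abolish the CV026 response to 10 μM C6-AHL within 24 hours without any cells, as can seawater casamino acids medium. You could get those very plates with no degraders in the collection, so they would say nothing about seagrass. The cause is unknown. Alkaline opening of the lactone ring and interference with the biosensor are both possible, so buffering the medium may not help.

Keep R2A for growth, but do the AHL incubation in phosphate-buffered saline (PBS). Spin 0.5 mL of each turbid culture at 7,000 × g for 5 minutes, remove all the medium, wash once, and resuspend in 0.5 mL of PBS with 10 μM C6-AHL. Shake at 30°C for up to 24 hours, alongside cell-free PBS with and without AHL. Check that the final pH is below 7.5, and count a missing halo only if the incubated AHL control is clearly purple.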